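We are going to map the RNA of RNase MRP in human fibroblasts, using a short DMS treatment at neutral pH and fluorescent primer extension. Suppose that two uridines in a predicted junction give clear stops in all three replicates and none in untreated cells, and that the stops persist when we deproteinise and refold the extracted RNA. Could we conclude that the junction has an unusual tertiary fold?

Best answer: Both of your samples come from cells, so they share a chemical history as well as a sequence. Refolding resets shape but leaves covalent changes in place, and an odd signal that survives it could come from either.

Your two uridines might be pseudouridines, which appear more susceptible to DMS and would be present in both preparations. You would then be crediting the junction with something caused by the bases themselves.

Reproducible U stops in cellular RNA can mark pseudouridine, although reports from different groups conflict, so your sites need a direct test. Keep both bands in the profile. Map DMS-free RNA with CMCT, followed by four hours in pH 10.4 carbonate at 37 °C, beside a control lacking CMCT. Stops that survive reversal and depend on CMCT would indicate pseudouridine. You can also probe an unmodified transcript alongside identically refolded cellular RNA, where bands confined to the cellular sample would support modification. Until you have these data, write "possible pseudouridines" and name local environment as the alternative.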